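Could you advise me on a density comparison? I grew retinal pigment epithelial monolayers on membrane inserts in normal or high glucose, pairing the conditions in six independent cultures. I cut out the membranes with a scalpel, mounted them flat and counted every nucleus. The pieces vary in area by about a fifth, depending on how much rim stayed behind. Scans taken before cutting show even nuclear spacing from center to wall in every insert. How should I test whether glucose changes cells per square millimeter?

The even spacing from center to wall is the detail that settles this, and it means you can use each piece's own area.

Uneven trimming causes trouble when the discarded part differs in density from the rest. In a retinal flat mount, for instance, ganglion cells thin out toward the margin, so losing more margin raises the average. Those specimens have to be aligned on the optic disc and compared over territory they all share. Your rims were as dense as your centers in both conditions. Cutting off a fifth of the area therefore removes a fifth of the cells and leaves the ratio unchanged, so matching regions would gain you nothing.

Outline the countable monolayer on each piece, measure it in square millimeters, and divide the nuclei inside the outline by that area. Average any replicate inserts within each culture and condition. Then run a paired comparison across the six cultures and give the mean difference with its confidence interval. Use densities throughout, as raw totals will reflect the size of the piece you cut.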